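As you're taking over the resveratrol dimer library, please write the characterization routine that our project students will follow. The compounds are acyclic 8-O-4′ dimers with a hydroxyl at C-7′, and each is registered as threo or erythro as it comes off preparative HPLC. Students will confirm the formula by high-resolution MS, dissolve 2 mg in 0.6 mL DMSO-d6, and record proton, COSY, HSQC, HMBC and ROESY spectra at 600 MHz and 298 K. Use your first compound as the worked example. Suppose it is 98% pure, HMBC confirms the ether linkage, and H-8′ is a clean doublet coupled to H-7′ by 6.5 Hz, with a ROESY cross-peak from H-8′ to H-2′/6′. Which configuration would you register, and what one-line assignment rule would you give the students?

My first inclination is threo, since the familiar rule for these ethers puts threo near 7 to 8 Hz and erythro near 3 to 5 Hz. But 6.5 Hz falls between them, so I need to know what sets it. A 2% impurity cannot explain the main doublet, and HMBC settles the linkage. Slow hydroxyl exchange in DMSO can add a splitting to H-7′, but I am reading H-8′, so I trust the number.

What else is the DMSO doing? The rule depends on a hydrogen bond from the 7′ hydroxyl to the ether oxygen, which in a solvent such as chloroform favors anti protons in threo and gauche protons in erythro. DMSO is a strong acceptor and competes for that hydroxyl. The rotamer populations can then shift and the two couplings converge, so either isomer might give 6.5 Hz.

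Does ROESY rescue the assignment? H-8′ can approach H-2′/6′ in accessible rotamers of both isomers, so that cross-peak alone does not. Could I simply switch to CDCl3? Free polyphenols will probably dissolve poorly, but mildly methylating the phenols on a small portion should fix that while preserving the alcohol and both stereocenters. Because these compounds carry an aryl group at C-8′, I would also want the coupling ranges anchored once on both isomers of a representative pair, with one established by crystallography.

I would register this compound as "relative configuration unassigned". I am confident that the data do not decide it, although it may well prove to be threo. The students can keep DMSO for connectivity, and their rule will be: "Never assign from the DMSO coupling; measure J(7′,8′) on the phenol-methylated sample in CDCl3, and register threo or erythro only when it clearly matches that member of the reference pair."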